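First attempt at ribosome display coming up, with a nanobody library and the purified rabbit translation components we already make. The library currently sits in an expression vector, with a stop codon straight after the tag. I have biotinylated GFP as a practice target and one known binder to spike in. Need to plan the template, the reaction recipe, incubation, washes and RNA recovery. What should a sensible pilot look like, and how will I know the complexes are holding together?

I would run one round on a known mixture, with your binder at 1:100 in a nonbinding nanobody, before trying 1:1,000 in the library.

Make a linear template by PCR with a T7 promoter, the leader that works in your system, the nanobody and tag, and an in-frame spacer of about 100 residues, such as part of TolA or phage protein III. Remove the stop codon, so the ribosome stalls at the mRNA end with the nanobody clear of the tunnel. Omitting release factors alone may not hold it at a stop, because near-cognate tRNAs can read through. This varies between systems, so if you ever keep the stop, check for longer, RNase-resistant products on a gel. Transcribe, cap if your initiation route requires it, and treat thoroughly with DNase.

Use your usual recipe in 25 µL, omitting eRF1, eRF3, ABCE1 and any rescue factors. Start with about 0.2 µM ribosomes, 0.1 µM mRNA and RNase inhibitor. Keep DTT low to favour the nanobody disulfide, using an inhibitor that tolerates this. Translate for 20 to 30 minutes at 30 °C, then dilute fivefold into ice-cold HEPES buffer at pH 7.5 with 100 mM potassium acetate, 10 mM magnesium acetate, 0.05% Tween 20 and 0.1% RNase-free BSA.

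Stay at 4 °C throughout selection. Preclear with blocked streptavidin beads, bind to 50 nM biotinylated GFP for an hour, and capture for 15 minutes. Wash five times for two minutes each, changing tubes at the last wash to reduce background. Elute in buffer with 25 mM EDTA replacing magnesium, add carrier RNA, purify and run RT-qPCR for binder and nonbinder. Include no-GFP and no-RT controls.

To test integrity, select the binder alone, with and without EDTA before capture. Intact complexes give GFP-dependent mRNA recovery that EDTA abolishes. Holding aliquots on ice for zero, one and three hours shows their lifetime. At least tenfold enrichment is an encouraging start. If recovery is poor, check mRNA integrity and look for RNase-sensitive peptidyl-tRNA on a neutral gel, then shorten translation. If complexes still fall apart, puromycin-based mRNA display provides a covalent link.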